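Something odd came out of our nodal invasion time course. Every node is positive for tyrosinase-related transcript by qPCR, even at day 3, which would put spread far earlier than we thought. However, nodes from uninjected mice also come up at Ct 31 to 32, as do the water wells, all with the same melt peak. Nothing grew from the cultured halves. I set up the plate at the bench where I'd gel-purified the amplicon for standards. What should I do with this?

This is almost certainly amplicon carryover from your gel purification. Water and uninjected nodes share the same product, so the run can't show early spread. The negative cultures fit, though they could miss rare cells.

Discard opened primers, water and master mix. Clean with 10% bleach, and set up in an amplicon-free room with different pipettes and filter tips, adding standards last, elsewhere.

First run several water wells alone. If they're clean, retest the cDNA alongside uninjected nodes and no-RT controls. Positive no-RT wells suggest contaminated RNA or genomic DNA. If contamination persists, use intron-spanning primers outside the old amplicon. Using dUTP/UNG helps prevent future carryover.

Nodal pigment cells can contribute real transcript, so set your cutoff against uninjected nodes, and confirm early positives by histology or culture.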